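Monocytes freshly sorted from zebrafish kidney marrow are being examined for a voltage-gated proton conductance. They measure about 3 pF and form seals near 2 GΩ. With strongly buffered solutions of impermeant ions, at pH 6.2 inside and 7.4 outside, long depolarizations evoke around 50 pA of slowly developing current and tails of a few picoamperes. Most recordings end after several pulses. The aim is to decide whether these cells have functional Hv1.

The pipette records channel and leak together: I = gH(V − EH) + gL·V, for leak reversing at zero. Setting I = 0 gives Vrev = EH·gH/(gH + gL). When the conductances are equal, a true −71 mV reads as about −35 mV. Subtraction leaves errors comparable to these tails, so requiring Nernstian reversal would discard genuine cells.

Below threshold, however, gH vanishes and leak can be measured alone. Far above threshold, proton current is greatest, and a ramp visits those voltages only briefly.

Therefore hold at −80 mV and ramp from −60 to +150 mV over two seconds, every 10–15 seconds. Fit each sweep from −60 to −30 mV to I = aV + b, subtract that line throughout, and average two or three stable sweeps near +145 mV.

Identity follows from gating. Bath pH 6.4, 6.2 and 5.7 should reversibly shrink the current, raising threshold roughly 40 mV per unit. Apply 200 µM ClGBI last, expecting about three quarters to disappear. These settings come from one mouse tumor model, so check that your fitted segment is linear and below threshold.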